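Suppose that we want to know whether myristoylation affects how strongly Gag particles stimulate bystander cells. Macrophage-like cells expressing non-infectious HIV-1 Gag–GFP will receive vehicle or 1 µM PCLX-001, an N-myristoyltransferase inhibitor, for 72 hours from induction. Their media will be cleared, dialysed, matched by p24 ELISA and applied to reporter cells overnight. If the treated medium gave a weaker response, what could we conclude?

The dose here is a bulk quantity standing in for one ingredient. Whenever other material counts towards such a quantity, less of the ingredient is delivered than the label says. Commercial arginine-rich histone is an example: weighed out as histone H3, it can consist mostly of other histones, so the H3 dose is overstated.

Our weighing device is the ELISA, which counts soluble Gag along with particles. The treated medium would supply far fewer particles than intended, and we might call them weak stimulants when they were barely present.

We could therefore conclude nothing about potency per particle. In these cells the inhibitor can raise supernatant p24 about threefold even as particle release drops below detection, apparently because Gag that cannot assemble still gets out. Before comparing responses, clear each medium at 3,000 g for 10 minutes and pellet it through 20% sucrose at about 120,000 g for an hour at 4°C. Blot equal proportions for Gag, and match doses of resuspended particles on that signal. If the treated pellet is empty, as expected, there is no particle dose to match at this inhibitor concentration.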